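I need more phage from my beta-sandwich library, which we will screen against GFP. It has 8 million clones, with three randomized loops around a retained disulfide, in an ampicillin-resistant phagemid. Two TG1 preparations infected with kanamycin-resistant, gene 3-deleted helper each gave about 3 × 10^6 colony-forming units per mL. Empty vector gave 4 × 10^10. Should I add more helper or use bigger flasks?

Change the producer strain first. Your vector control shows that the helper works. The library may be spreading harmful variants among TG1 cells through their F pili, which a bigger flask would not prevent. This mechanism is unconfirmed, but you can test for suppression by checking whether a parent-library mixture yields far below its parent share.

Establish the helper as a plasmid in F-negative DH5alpha and prepare electrocompetent cells. Extract library DNA from TG1 grown without helper, then electroporate it into them. About 24 million transformants will preserve 95% of your clones if they are evenly represented.

Allow recovery, add 50 µg/mL ampicillin and 70 µg/mL kanamycin, and shake overnight at 32°C without baffles. Titer the cleared medium on TG1, aiming for at least 10^10 ampicillin-resistant units per mL and less than a thousandth as many kanamycin-resistant units. One buffered, blocked milliliter then supplies over 1,000 copies per clone. Confirm diversity by sequencing before and after packaging.

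Between rounds, recover binders in TG1, but always return their purified plasmids to the helper-carrying DH5alpha for production.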